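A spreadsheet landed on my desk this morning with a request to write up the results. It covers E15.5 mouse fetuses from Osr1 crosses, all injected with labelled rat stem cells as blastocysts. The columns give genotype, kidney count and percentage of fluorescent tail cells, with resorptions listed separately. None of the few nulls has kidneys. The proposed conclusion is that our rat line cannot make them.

Rescue and embryonic death occur at similar rat contributions: roughly 30–40% in tail permits kidneys, but survival then seems to end by E14.5. This spreadsheet may therefore omit every informative animal.

I will first graph kidney counts against the tail column. If our nulls all lie below that range, I must write "inconclusive". Then I will ask for a repeat at E13.5, with any kidneys explanted to follow nephron development in culture. Neither limit is firmly established, so I will redraw the graph and check whether strong chimeras appear at the earlier stage.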